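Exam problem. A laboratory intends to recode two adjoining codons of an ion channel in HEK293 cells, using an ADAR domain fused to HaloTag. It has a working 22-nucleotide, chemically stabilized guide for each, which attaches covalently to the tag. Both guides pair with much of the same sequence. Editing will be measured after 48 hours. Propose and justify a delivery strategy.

Answer. Two modifications depend on one docking site. Whether this creates a bottleneck depends on residence time, because reagents that dock, make an enduring change and undock can serve the same molecule successively.

The covalent bond here joins guide to enzyme, and does not fix either to the transcript. Comparable SNAP-ADAR guides probably leave after editing. Presuming exclusion could therefore waste time on elaborate delivery, though the sparse SNAP-ADAR evidence cannot guarantee the behaviour of another fusion.

Since overlap need not produce competition, the laboratory should first co-transfect its existing guides in one mix, each at its working dose. It should also test each beside a non-overlapping, HaloTag-recruiting guide, holding total dose constant. Matching yields would validate the simple approach. Sequential delivery or a dual-site guide should be reserved for a deficit seen only with the overlapping pair.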